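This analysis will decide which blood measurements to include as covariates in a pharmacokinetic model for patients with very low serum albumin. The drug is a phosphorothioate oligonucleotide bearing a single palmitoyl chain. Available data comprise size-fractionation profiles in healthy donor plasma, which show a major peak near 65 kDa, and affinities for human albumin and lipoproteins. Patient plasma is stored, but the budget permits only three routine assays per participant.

Hastily choosing albumin, HDL and LDL could omit the main carrier in these patients. A 65 kDa peak does not establish albumin binding, and tighter backbone binders of similar size may take up the drug ahead of lipoproteins.

We will therefore also measure affinities for histidine-rich glycoprotein and transferrin. Using pooled patient plasma, we will rank all carriers by binding-site concentration divided by Kd. Because the supporting evidence is sparse and comes from mice, and scarce carriers can saturate, we will select covariates only after fractionation, depletion and add-back at therapeutic drug concentrations.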